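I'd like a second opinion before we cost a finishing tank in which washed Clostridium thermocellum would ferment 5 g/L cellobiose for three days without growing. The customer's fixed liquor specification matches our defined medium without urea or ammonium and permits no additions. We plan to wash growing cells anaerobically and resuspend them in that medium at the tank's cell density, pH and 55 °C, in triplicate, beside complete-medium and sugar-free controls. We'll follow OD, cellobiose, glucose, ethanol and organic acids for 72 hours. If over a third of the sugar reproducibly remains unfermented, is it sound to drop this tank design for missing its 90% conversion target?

What matters is whether your bottles could fail for a reason the tank wouldn't share. Washing removes spent medium, but it also strips carried-over nutrients and can stress a strict anaerobe. Your tank uses washed cells too, so that cost belongs in the test, and accidental oxygen damage should show up as poor fermentation in the complete-medium control.

Leaving out urea and ammonium does more than stop growth. It removes much of the demand for ATP and limits replacement of enzymes over three days at 55 °C, so fermentation could well stall. But the customer's liquor imposes the same conditions, and you can't supplement it, so that would be a real failure of the design. If your reductant is cysteine, it might supply a little nitrogen, though that is also shared with the tank and would tend to help conversion.

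Could the accounting mislead you? Cellobiose can disappear while glucose accumulates, but you measure both, and the sugar-free control covers products made from reserves. Sugar diverted into storage would make conversion look better, so it couldn't explain a false failure.

That leaves acidity. Urea can release neutralising ammonia, and even 5 g/L of sugar can yield enough acid to inhibit this organism in a weakly buffered medium. However, you match the tank's medium and pH, and with no additions allowed, the tank should acidify in the same way. Hydrogen retention may differ with the vessel, but at this sugar loading I'd expect it mainly to shift the product ratio, and it is unlikely to bridge the gap between under 67% and 90%.

So yes, I'm fairly confident the test is representative. If the complete-medium control ferments well and over a third of the sugar reproducibly remains as cellobiose plus glucose, it is sound to drop this design.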